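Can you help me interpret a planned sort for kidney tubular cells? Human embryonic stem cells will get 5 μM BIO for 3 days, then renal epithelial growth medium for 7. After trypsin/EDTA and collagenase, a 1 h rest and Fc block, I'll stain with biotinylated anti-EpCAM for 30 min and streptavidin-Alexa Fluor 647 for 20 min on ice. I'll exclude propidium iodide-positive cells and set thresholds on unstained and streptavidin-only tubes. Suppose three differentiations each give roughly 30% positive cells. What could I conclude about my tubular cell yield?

Your signal reports surface EpCAM, which is found on many epithelia and is abundant on undifferentiated human embryonic stem cells. Residual stem cells, endodermal derivatives and other epithelial cells would all bind the antibody specifically. After only ten days, these could readily account for most or all of a 30% gate, and renal growth medium does not select strictly for kidney cells. A culture containing no tubular cells could give the same result three times.

Nonspecific antibody sticking is a smaller concern. The streptavidin-only tube doesn't test it, but Fc block and dead-cell exclusion make it unlikely to explain so large a population. An isotype control could look perfectly clean while the identity problem remained.

You could conclude that about 30% of recovered live cells are EpCAM-positive, but your tubular yield would be unknown and possibly far lower. Stain day-zero cells alongside, which should be almost all positive. Then add a kidney-restricted marker such as KSP-cadherin (CDH16), checking that it survives dissociation, and exclude TRA-1-60-positive cells. Confirm PAX2 or PAX8 with tubular markers, and loss of OCT4, in the sorted cells before calculating yield.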